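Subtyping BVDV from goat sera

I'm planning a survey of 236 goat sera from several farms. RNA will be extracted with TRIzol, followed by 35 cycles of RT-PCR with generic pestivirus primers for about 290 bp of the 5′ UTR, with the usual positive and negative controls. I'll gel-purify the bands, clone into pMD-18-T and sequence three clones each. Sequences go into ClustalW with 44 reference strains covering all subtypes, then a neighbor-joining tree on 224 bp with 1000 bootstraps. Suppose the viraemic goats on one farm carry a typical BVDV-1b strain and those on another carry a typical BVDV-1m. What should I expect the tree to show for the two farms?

Let's imagine that our controls look perfect but the tree assigns a farm wrongly, and work backwards. At the last step, we have only 224 bases of a conserved region. Could that be too little to separate the viruses? The 5′ UTR can struggle with closely related subtypes and deep branching order, but 1b and 1m are well separated. We would expect roughly twenty or more differences in this fragment, which is ample when both subtypes are among the references.

One step earlier, cloning preserves individual copying errors. After reverse transcription and 35 cycles, we might see zero to two changes per clone. That is far too few to turn one subtype into the other, and a consensus of three clones removes most of them.

Before that comes contamination of individual tubes or gel slices, which a clean negative control cannot exclude. Positive-control material, another farm's amplicon or BVDV RNA from bovine serum could all give a convincing sequence, and three clones from the same band would agree. However, our goats really are viraemic, and we are not passaging the virus in serum-fed cells. A contaminant would have to outcompete the real template repeatedly to misassign a whole farm, which is unlikely with ordinary separation of work areas. We can compare the sequences with the positive control and re-extract any suspicious match.

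We should therefore see two distinct clusters within BVDV-1, with the first farm's sequences among the 1b references and the second farm's among the 1m references. Clones from one goat, and usually goats from one farm, should be identical or nearly so. Bootstrap support should be reasonably good for the subtype groups, although it may be weaker between 1m and its nearest relatives and at deeper nodes. That supports the two subtype assignments, but the fragment is too short to show who infected whom.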